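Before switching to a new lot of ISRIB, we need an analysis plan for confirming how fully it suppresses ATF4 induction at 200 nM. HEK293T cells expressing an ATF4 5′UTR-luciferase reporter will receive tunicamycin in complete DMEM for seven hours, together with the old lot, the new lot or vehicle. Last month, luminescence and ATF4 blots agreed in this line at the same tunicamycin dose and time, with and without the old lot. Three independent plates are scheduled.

The reporter can overstate ISRIB's effect when cells are starved of cysteine and methionine, where it is weakly induced and can reach baseline while endogenous ATF4 remains elevated. Here the stress is tunicamycin in complete medium, the very condition in which it was checked against the protein. Luminescence will therefore serve as the endpoint, and no new blot calibration is needed.

1. Each plate will carry unstressed and tunicamycin-treated wells with vehicle, the old lot or the new lot. DMSO will be equal throughout, and treatments will be distributed across plate positions.
2. All wells will be read at seven hours. We will subtract the background from cell-free wells and average the technical replicates.
3. We will confirm that tunicamycin gives its customary fold induction, well clear of replicate noise. A plate that fails this check will be repeated. Unstressed wells with drug will show whether either lot shifts the basal signal.
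4. For each lot on each plate, fractional inhibition will be calculated as (S − I)/(S − U). Here S is tunicamycin with vehicle, I is tunicamycin with that lot, and U is vehicle without stress. A value near one indicates an essentially complete block.
5. We will report each plate's values, their mean and spread, and the paired difference between lots, treating the plate as the independent replicate.

The old lot is the positive control and should bring the signal close to baseline. If it fails to, we will troubleshoot the run before judging the new material. If only the new lot falls short, we will prepare a fresh stock and titrate it. If both give an essentially full block, we will accept the new lot for use at 200 nM and record that it suppresses tunicamycin-induced ATF4 reporter activity as expected.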